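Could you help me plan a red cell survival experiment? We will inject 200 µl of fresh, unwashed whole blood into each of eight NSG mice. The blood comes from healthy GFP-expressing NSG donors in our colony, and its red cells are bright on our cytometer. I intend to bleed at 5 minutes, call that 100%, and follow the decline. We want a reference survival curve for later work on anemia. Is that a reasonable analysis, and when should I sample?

Yes, your analysis is reasonable. A 5-minute baseline misleads when the transfused cells are human, because many are sequestered within minutes. With unwashed, leukocyte-enriched human blood, they appear to return and push later values above 100%. Your donors, however, are NSG mice. Fresh red cells from the same strain mix into the circulation and stay there, so the first bleed is a fair starting point.

Here is how I would run it.

1. Match recipients for sex, age and weight. Count the donor red cells, give every mouse the same number, and record any injection that leaks.
2. Set the GFP gate using donor blood and blood from an untransfused recipient. Gate on single red cells so that fluorescent platelets and leukocytes are excluded.
3. Take a few microliters at 5 minutes, away from the injection site, keeping the timing consistent between animals.
4. Sample again at 24 hours and 3 days, then weekly for about six weeks, staying within your approved bleeding limits. Collect more events as the fluorescent cells become scarce.
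5. For each mouse, calculate survival as 100 × the GFP-positive fraction of red cells at that time ÷ the fraction at 5 minutes. Keep the raw fractions in your report too.
6. Plot each animal separately and read off where it crosses 50%. Check any fitted half-life against that crossing, then summarize across mice.

Expect little loss on the first day, followed by a steady decline over weeks, since mouse red cells live for roughly 40 days. An early reading slightly above 100% is most likely ordinary counting variation. If a large share disappears overnight, check whether the blood was damaged during collection or handling. Otherwise, you can use the normalized curve as your reference just as you intended.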